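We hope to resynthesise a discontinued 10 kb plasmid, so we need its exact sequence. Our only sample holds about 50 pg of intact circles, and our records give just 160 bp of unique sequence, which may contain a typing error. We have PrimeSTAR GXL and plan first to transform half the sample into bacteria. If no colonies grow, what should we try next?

The small amount may seem the obstacle, but less than a picogram can support whole-plasmid PCR, and you would have about 25 left.

The harder point is that your primers must come from an uncertain record. An oligo with a tolerated error writes that error into its product, which then seems to confirm the record. Ordinary back-to-back primers could therefore put the typo into your rebuilt plasmid.

Your 160 bp has room for two inward-facing primers spanning about 130 bp. For reasons nobody has established, GXL makes both the short fragment and the complete circle plus overlap, the latter almost as efficiently as with outward primers. Try a few picograms, with 30 cycles and two-minute extensions, and sequence the gel-purified long band. Each primer site also occurs inside it, where the true sequence should survive. Call those sites from reads passing the primers' 5′ ends, and confirm mixed calls independently before ordering the synthesis.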